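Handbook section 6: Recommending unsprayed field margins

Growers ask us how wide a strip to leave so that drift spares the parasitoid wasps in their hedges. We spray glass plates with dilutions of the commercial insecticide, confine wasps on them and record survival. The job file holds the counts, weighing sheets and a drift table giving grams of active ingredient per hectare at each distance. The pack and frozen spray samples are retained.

Establish the true rates before choosing a width.

1. Assay the pack chromatographically in triplicate, because labels can be wrong by tens of percent. A weak pack inflates the rate wasps appear to tolerate, making the strip too narrow.
2. Analyse the spray samples alongside spiked stability controls, since settling, degradation and mixing errors also alter concentration.
3. Multiply each measured concentration (g/L) by that run's measured deposit (L/ha), because together they determine exposure (g/ha).
4. Refit survival against these rates before consulting the drift table, since the width inherits any dosing error.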